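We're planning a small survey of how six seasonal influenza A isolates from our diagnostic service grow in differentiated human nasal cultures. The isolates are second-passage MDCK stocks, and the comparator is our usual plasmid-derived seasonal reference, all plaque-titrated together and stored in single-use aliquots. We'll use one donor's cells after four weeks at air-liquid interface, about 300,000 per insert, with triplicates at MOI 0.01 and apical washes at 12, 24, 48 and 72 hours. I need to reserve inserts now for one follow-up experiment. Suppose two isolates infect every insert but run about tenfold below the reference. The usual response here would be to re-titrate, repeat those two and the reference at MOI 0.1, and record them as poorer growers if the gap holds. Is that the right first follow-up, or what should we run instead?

Let's start with what lands on an insert. At MOI 0.01 we add about 3,000 plaque-forming units, and every insert becomes infected, so chance failure to establish is a poor explanation. Joint titration and single-use aliquots make titration drift and thawing damage unlikely too. An isolate that plaques inefficiently could be undercounted in the washes, but we would also have given it extra virus, and repeating the same assay would tell us little.

The cells also receive everything in the stock that doesn't make a plaque. Two passages leave limited time for MDCK adaptation, but diagnostic isolates are often passaged without controlling the dose, which can enrich defective genomes quickly. Our plasmid-derived reference may carry fewer. Would that matter at such a low MOI? Initial coinfection should be uncommon, but defective particles can trigger interferon in nasal cells, protecting their neighbours, and coinfection becomes easier as virus spreads locally. We therefore risk attributing a property of the stock to the strain.

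Now suppose we move to MOI 0.1. We add ten times as much of any interfering material, so a persistent gap could reflect either interference or poor growth. If the gap closes, the reference may simply have reached its plateau earlier. Neither outcome settles the matter, whereas changing the stock while holding the dose steady could.

So we should regrow the two isolates from the earliest available material at high dilution, treat the reference likewise, and titrate and compare old and new stocks together at MOI 0.01 in the same donor's cells. Three viruses, two stocks each and triplicates mean reserving 18 inserts. A gap that disappears points to stock preparation, and one that persists lets us record poorer growth in this donor. The isolates may well prove to be poorer growers, but we can be fairly confident that this is the more informative use of our one follow-up.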